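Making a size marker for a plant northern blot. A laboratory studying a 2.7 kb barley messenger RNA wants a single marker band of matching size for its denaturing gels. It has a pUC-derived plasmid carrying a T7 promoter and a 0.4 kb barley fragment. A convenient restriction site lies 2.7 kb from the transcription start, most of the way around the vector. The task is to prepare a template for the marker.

Vector backbone is a poor source of extra length. Reaching this site means crossing the pUC replication origin, where about half of T7 polymerases can terminate, giving the marker a second band even after complete digestion. Measure from the transcription start to the origin's nearest downstream edge, and subtract that distance from 2.7 kb. Insert at least that much additional DNA and end the template before the origin. Alternatively, amplify 2.7 kb of barley cDNA with a promoter-bearing primer. Verify the marker on a denaturing gel, since any new sequence may contain stops.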